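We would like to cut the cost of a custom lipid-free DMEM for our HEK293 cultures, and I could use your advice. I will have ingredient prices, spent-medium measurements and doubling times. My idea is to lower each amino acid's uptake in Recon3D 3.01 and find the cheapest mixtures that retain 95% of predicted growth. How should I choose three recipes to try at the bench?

Repair the baseline first, or every recipe will be scored with free triglyceride from a default sink. Merely closing it stops growth, because the model cannot make its generic acyl groups.

Block sinks, demands and uptake beyond medium and oxygen. Assuming equal shares, reversibly combine one each of palmitoyl-, stearoyl-, oleoyl- and octadecadienoyl-CoA into four Rtotal-CoA, and let the Rtotal, Rtotal2 and Rtotal3 forms interconvert. Verify donor synthesis, growth on your medium, and zero ATP or carbon production without uptake. Then run your search and test the three cheapest recipes that meet your target.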